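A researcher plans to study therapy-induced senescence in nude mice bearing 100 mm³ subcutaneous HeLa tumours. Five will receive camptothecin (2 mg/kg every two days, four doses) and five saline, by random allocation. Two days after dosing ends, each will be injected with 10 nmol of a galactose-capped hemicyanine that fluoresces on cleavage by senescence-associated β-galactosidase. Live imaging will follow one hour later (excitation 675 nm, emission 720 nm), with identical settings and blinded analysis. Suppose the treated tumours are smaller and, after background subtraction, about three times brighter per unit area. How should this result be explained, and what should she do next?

Let's ask what differs between the groups besides enzyme activity. Camptothecin may alter perfusion, leakage and clearance, and identical camera settings won't cancel that. However, the capped probe is dim until cleaved, so delivery alone would have to roughly triple the product present at one hour. A modest contribution is plausible, but that much is less likely, especially as DNA damage is expected to induce this enzyme.

Size also differs. With systemic injection, a smaller tumour offers less fluorescent depth, which tends to work against our result, though less necrosis could offset that. With intratumoral injection, the fixed dose is more concentrated, but halving the volume gives only roughly 1.6 times the dose per area. We would need about a fivefold volume difference to explain everything.

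So we read the signal as most likely increased β-galactosidase activity, consistent with therapy-induced senescence, without equating it to three times as many senescent cells. Next she should image the excised tumours and stain frozen sections with X-gal at pH 6, which is independent of probe delivery. Adjacent sections should show less Ki-67 and lamin B1 and probably more p21, while F4/80 identifies any macrophage contribution. We skip p16, which is already high in HeLa.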